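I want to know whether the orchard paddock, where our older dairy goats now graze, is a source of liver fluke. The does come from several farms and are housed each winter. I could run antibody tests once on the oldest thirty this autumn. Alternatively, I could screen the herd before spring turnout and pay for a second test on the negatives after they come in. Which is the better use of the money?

I need the paired tests. Old cows in some heavily infected Danish herds are seropositive without evident transmission on their current pasture, probably because flukes from their youth survive untreated. In goats that is a risk to check, and a single positive could reflect a previous farm. Conversion would implicate the orchard, provided I exclude other grazing, cut forage and other exposures. I'll gather grazing and dosing histories, select untreated negative does before turnout, and retest them about four weeks after housing.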